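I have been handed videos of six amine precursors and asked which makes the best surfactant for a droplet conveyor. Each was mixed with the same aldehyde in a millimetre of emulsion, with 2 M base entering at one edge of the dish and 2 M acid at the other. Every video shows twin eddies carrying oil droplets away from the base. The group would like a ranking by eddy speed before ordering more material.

Before ranking anything, I need to know whether these eddies require surfactant. Feeds this concentrated can drive them unaided, possibly through buoyancy, so their direction doesn't establish Marangoni flow. I could end up ranking six measurements of the same background. I'll rerun without amine, then with each amine but no aldehyde, holding feeds, depth and pump rate fixed. I'll score circulation speed and droplet clustering separately. If the eddies survive both omissions, a candidate earns credit only for speed changes or clustering beyond its blanks. Gathering the cargo may be its real contribution.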